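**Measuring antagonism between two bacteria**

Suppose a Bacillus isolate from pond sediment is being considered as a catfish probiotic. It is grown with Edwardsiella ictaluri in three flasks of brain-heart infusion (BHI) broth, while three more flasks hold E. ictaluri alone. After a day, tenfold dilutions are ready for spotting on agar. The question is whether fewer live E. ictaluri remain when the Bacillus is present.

Every counting plate should contain bovine liver catalase at 100 U/mL, added filter-sterilized after the autoclaved agar cools to 45–50 °C. Unsupplemented BHI agar can yield uncountable patches of E. ictaluri, whereas the enzyme restores discrete colonies, probably by destroying peroxide. Without it, a catalase-positive Bacillus might rescue neighbouring cells and mask its own inhibitory effect. If selection is necessary, retain the catalase and measure recovery against nonselective catalase agar, because plain BHI is an unreliable standard. As this behaviour is known from just one strain, check yours on supplemented and unsupplemented plates first.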